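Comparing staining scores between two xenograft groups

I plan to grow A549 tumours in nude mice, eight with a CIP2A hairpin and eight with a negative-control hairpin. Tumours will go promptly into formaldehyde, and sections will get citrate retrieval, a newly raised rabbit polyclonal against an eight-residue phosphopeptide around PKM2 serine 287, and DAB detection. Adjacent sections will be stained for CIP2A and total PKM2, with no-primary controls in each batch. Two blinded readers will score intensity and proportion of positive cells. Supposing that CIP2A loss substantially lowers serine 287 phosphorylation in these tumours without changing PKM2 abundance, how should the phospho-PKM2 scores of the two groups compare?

Let's start with what makes a cell brown: any antibody that binds. A phosphopeptide can also raise antibodies against the unphosphorylated sequence, or against similar sites on other proteins, and our no-primary controls detect neither. PKM2 is abundant and unchanged, so if that binding supplied most of the signal, the groups would look alike. A peptide of only eight residues helps by keeping most epitopes close to the phosphate, so some background is more likely than complete masking, although its size needs measuring for a new serum.

We could also lose phosphate before fixation. Prompt fixation limits that, and both groups share the same delay, so we would expect at most some fading in the cores of larger tumours.

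We should therefore expect lower phospho-PKM2 scores in the CIP2A hairpin group, alongside weaker CIP2A and similar total PKM2 staining. The gap won't be proportional to the true fall, because DAB is nonlinear and background compresses it. Before scoring, we should confirm that phosphatase treatment and the phosphopeptide remove staining while the unphosphorylated peptide does not, and check site specificity with an S287A mutant. If staining survives phosphatase, we should deplete the serum against the unphosphorylated peptide and retest.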